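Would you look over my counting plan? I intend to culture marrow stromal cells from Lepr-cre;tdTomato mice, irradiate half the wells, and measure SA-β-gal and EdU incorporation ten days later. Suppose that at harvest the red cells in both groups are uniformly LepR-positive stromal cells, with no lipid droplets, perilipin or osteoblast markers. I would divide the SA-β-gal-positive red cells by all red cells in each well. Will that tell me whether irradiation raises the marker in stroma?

Yes, that fraction answers your question. Pooled reporter counts mislead when the label covers descendants that have become something else. In mouse marrow made fatty by repeated mechanical injury, for example, labeled adipocytes can carry most of the signal. Your red cells include neither fat nor bone cells, so counting them together already gives a stromal count.

Keep both groups below confluence, since crowding can raise SA-β-gal by itself. Stain them in the same session and image them with the same settings. Set one threshold for positivity before revealing which wells were irradiated, then calculate the fraction as you proposed. Average the wells from each mouse within each treatment, and compare irradiated and untreated cultures using the mouse as the replicate.

Score EdU among red cells as well, because enzyme activity alone does not demonstrate arrest. If only SA-β-gal changes, report increased marker activity in the cultured stroma. If it rises while EdU incorporation falls, report that the two measurements support stromal senescence in these cultures. Go ahead with the pooled count.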